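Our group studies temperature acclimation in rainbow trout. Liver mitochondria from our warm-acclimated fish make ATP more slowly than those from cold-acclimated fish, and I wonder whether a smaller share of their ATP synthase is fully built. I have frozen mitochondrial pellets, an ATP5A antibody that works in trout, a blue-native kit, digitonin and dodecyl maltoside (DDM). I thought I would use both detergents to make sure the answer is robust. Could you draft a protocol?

Make high-resolution clear-native PAGE your primary assay. Your kit relies on Coomassie G-250, which can release F1 from Fo and create what looks like an unfinished enzyme. Both detergent arms would contain that dye, so they could agree and both be wrong. The loss might also differ between acclimation groups.

**Prepare dye-free buffers.** For the cathode, begin with 50 mM Tricine, 15 mM bis-tris, 0.02% DDM and 0.05% sodium deoxycholate. These mixed micelles take over the job of charging the proteins. For the anode, make 50 mM bis-tris-HCl. Both belong near pH 7.0.

**Extract evenly.** Titrate DDM on spare liver mitochondria, beginning at 1–2.5 g per gram of protein, and fix the ratio for all fish. Give pellets 15 minutes on ice in 0.5% DDM with 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0, then clear for 20 minutes at 16,000 × g. Mix in one-tenth volume each of 0.1% Ponceau S and 50% glycerol. Leave out the kit's blue additive.

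**Run cold.** Put 5–10 µg in each well of a 3–12% gel with a 3% stacking layer. At 4°C, use 100 V until samples leave the stack, then 200 V, with a 15 mA limit. Keep the front, where free subunits travel.

**Blot and score.** For each fish, divide holoenzyme ATP5A signal by all ATP5A signal in its lane, and regard the result as semi-quantitative. Look for holoenzyme around 610 kDa and F1 around 390 kDa. Enzyme missing its mitochondrially encoded subunits can run around 550 kDa, so confirm the top band with a trout-reactive ATP8 antibody if available.

**Validate.** Healthy reference fish should have little free F1. Dye-induced splitting is partial, inconsistent and only qualitatively documented, so put one trout extract through both gel systems. F1 confined to the blue gel points to an artefact.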